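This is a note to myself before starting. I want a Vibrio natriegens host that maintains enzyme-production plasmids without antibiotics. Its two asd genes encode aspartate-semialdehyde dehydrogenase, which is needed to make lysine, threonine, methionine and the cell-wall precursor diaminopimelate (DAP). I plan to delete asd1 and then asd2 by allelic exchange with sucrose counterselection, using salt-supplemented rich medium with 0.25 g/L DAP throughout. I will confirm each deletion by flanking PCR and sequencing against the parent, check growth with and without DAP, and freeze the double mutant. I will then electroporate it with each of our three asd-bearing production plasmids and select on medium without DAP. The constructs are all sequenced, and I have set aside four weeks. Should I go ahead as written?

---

What I will eventually record is colonies on plates without DAP. To get one, I need a double mutant that survives counterselection, grows well enough to become competent, recovers from freezing and a pulse, and expresses plasmid asd. Everything before that last step assumes that the medium can replace the enzyme. Can it?

Lysine, threonine and methionine should come from rich medium, so I can drop those. A hidden third route to DAP would spoil selection, but my growth comparison would reveal it. Carried-over DAP might allow a few divisions, though hardly a proper colony.

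Uptake is less certain. The concentration is generous by E. coli standards, but I have no evidence that this organism imports DAP fast enough to support its very rapid wall synthesis. I also know, as background about vibrios, that aspartate semialdehyde feeds ectoine and norspermidine synthesis, which DAP would not restore. Rich medium may cover the osmolyte need, but the double mutant could still be fragile or unrecoverable.

Would I notice in time? The first deletion will probably look fine because asd2 covers it. At the second, sucrose selects for loss of the vector, whichever allele remains. Poor rescue would give me plenty of colonies, all retaining asd2, and I could spend my remaining weeks screening them. Even a correct but sick mutant could give empty transformation plates with perfectly good plasmids.

Yet my production strains never need to pass through a state without Asd. If the plasmid enters the single mutant first, it supplies the enzyme while I remove the last chromosomal copy. DAP omission cannot select at that stage, so I would need a temporary antibiotic marker. A marked, curable asd helper, compatible with the production plasmids, would let one host serve all three.

I think failed rescue is a real risk, though far from certain, and changing the order costs less than discovering it in week three. I will delete asd1, introduce the helper, then delete asd2 and freeze that strain. Each production plasmid will go in as I select against the helper on DAP-free medium, with PCR confirming the exchange.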